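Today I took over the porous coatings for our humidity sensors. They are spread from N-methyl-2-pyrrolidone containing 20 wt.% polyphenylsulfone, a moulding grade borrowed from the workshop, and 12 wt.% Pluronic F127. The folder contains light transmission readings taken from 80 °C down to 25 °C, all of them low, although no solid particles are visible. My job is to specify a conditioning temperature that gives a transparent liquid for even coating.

I should chill a sealed sample to about −16 °C, let it come back to 20–25 °C by itself, and read its transmission again. Blends of this composition separate on heating and remain two-phase from 20 °C to around the solvent's boiling point. The whole scan therefore probably lay inside the two-phase region, and finer steps or hotter conditioning would gain nothing. Cold allows mixing, and separation restarts slowly enough afterwards to leave time for coating.

All hot dissolving and degassing must come first. I will try an overnight chill, accept any gelling, and leave the vial closed for a few hours afterwards so that moisture cannot condense inside. If the liquid is transparent and free of lumps, I will spread it promptly on unheated sensors. If it is hazy, I will extend the chill.

The evidence does not cover other grades, so I will compare it with sealed portions kept warm and on the bench. The clear state is metastable and its lifetime unknown, so repeated transmission readings will set the use-by time in my specification.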